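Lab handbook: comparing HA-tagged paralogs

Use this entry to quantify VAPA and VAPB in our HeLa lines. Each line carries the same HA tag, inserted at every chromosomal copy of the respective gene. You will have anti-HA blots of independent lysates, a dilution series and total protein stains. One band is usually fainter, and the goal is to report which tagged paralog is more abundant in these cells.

1. Confirm what drives expression. Transfected plasmids call for a second backbone with a different 5′ untranslated region, since a shared vector can hold back one coding sequence disproportionately. These proteins come from their own genes, so there is no vector effect to test. Compare them directly.
2. Select dilutions within the linear range, because saturation compresses differences.
3. Divide each HA signal by total protein to correct for loading.
4. Report the VAPA/VAPB ratio with its spread across lysates, so readers can judge reproducibility.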